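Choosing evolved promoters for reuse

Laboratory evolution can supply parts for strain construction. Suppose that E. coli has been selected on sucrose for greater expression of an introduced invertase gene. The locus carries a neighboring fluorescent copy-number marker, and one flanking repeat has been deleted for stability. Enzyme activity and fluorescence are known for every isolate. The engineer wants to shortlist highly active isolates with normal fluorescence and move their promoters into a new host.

Only the invertase is under selection, yet copy number is being read from a different gene. Duplications can form without the deleted repeat, exclude the marker and then expand. The most active isolate may therefore hold many copies of the original weak promoter, and transferring that promoter would achieve nothing.

Promoters should instead be ranked by output per gene copy. Prepare DNA after as little unselected growth as possible, and assay the invertase gene and a distant single-copy locus by qPCR. When efficiencies approach 100%, copy number is 2^(−ΔΔCt), where ΔΔCt is the isolate's target-minus-reference Ct less the ancestor's. Replicates of the ancestor define the single-copy range. Then divide the background-corrected fold gain in activity, measured in nonselective medium, by copy number. An eightfold gain from eight copies gives one, meaning no improvement per copy.

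Sequence the promoters, and shortlist those that have both a sequence change and a ratio clearly above one. Rebuild each in the ancestor before transfer, because the gain could originate elsewhere in the genome. The yield of useful promoters depends on the starting sequence and selection, and must be measured for each system.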